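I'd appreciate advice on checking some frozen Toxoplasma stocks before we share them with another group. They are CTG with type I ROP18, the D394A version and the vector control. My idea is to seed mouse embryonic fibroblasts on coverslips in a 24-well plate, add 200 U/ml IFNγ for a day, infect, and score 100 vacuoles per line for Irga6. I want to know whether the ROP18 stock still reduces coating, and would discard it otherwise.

Scoring positives at 200 U/ml is the customary assay, but it could make you throw away a good stock. Even fully functional ROP18 in CTG produces no detectable fall in vacuolar Irga6 when these fibroblasts are induced so strongly. You need to be under about 3 U/ml to see it. Yes-or-no scoring adds a second weakness, as a much fainter ring still earns a yes.

Lay out the plate so that all three lines are tested at 0.3 U/ml, where separation is best, and at 1 and 200 U/ml. Duplicate coverslips will take 18 wells. Make the low concentrations by serial dilution, and stain everything together.

Then measure ring intensity on some 40 vacuoles for each line and dose, noting the percentage positive too. Judge the stock at 0.3 U/ml, turning to 1 U/ml only if the control rings are too dim to read.

If the ROP18 line carries less Irga6 than both D394A and vector under weak induction, pass the stock and share it along with those assay conditions.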